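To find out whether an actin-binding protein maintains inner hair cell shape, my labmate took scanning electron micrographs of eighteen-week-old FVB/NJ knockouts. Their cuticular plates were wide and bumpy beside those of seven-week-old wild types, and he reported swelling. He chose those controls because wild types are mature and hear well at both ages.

Neither maturity nor good hearing guarantees a stable surface. By roughly four months, normal FVB/NJ plates can widen and acquire a small knob that mimics swelling in surface images. He should rescore against eighteen-week-old wild types from the same background and cochlear region, which will also test whether this change, documented in just one colony, occurs in ours. He should then examine ambiguous cells in radial sections by transmission electron microscopy. An evenly dense plate supports normal aging, whereas an interrupted or displaced one supports his diagnosis.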